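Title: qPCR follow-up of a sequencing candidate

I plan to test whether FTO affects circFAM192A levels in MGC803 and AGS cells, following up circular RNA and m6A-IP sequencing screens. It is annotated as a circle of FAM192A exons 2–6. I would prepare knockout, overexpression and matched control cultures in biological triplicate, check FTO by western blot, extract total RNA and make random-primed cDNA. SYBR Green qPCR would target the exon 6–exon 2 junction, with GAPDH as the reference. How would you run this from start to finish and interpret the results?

The step most able to do something unintended here is reverse transcription. The enzyme can switch templates and create a false junction, or travel repeatedly around a circle and copy its junction several times. Repeated copying should be similar across conditions and largely cancel in fold changes. A false junction would matter more, but you can check for it with RNase R. Because that enzyme can also deplete circles, and the cleanup loses RNA, use it for validation and quantify untreated samples.

GAPDH could also respond to FTO manipulation or selection drugs. A half-cycle shift would mimic a 1.4-fold change, so check it at equal RNA input against a second reference such as TBP. Neither concern undermines your design.

Start with divergent primers giving a product of roughly 100–150 bp across the exon 6–exon 2 junction. Confirm one melt peak, 90–110% efficiency and the junction sequence by Sanger sequencing. The signal should survive RNase R much better than linear FAM192A does, and be absent from genomic DNA, no-RT and water controls.

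Harvest your triplicates at similar confluence, with matched vector and selection treatment, and confirm FTO by western blot. Extract RNA, treat with DNase and remove it by cleanup, since heating with magnesium can nick circles. Reverse transcribe equal amounts with random primers in one batch. Measure the circle, both references and linear FAM192A, using an amplicon outside exons 2–6. Analyse ΔCt values and report fold changes against each matched control, separately for each line.

Opposite shifts after knockout and overexpression would support FTO regulating circFAM192A abundance, although a knockout effect alone is plausible if endogenous FTO is already sufficient. Unchanged linear RNA points to a circle-specific effect, while parallel changes suggest host-gene regulation. Attributing either to direct demethylation would require m6A-IP qPCR and rescue with wild-type versus catalytically inactive FTO.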